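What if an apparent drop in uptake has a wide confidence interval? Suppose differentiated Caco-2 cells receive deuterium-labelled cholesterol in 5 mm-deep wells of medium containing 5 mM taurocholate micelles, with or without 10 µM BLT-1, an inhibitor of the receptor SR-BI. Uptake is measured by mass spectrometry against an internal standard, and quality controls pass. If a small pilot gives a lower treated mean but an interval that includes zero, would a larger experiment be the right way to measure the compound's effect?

Calculate the number of independent cultures you need from the pilot's scatter. For paired treated and control wells, use n = 7.85 × (s/δ)², where s is the standard deviation of the paired differences and δ is the smallest reduction worth detecting. Round up and add two for small samples. This gives about 80% power at a two-sided significance level of 5%.

Extra cultures are wasted when the tracer itself does not respond. That happens with fluorescent 22-NBD-cholesterol in Caco-2 cells fed taurocholate micelles, where its uptake holds steady under a BLT-1 dose that more than halves uptake of 21-methylpyrenyl-cholesterol. The wider record on NBD is mixed between labs, and assays built on it call for a check in the user's own system.

Your assay follows cholesterol labelled only with an isotope, so there is no attached fluorophore to alter its handling. Treat the wide interval as an ordinary lack of precision. Keep the tracer, fix the sample size in advance, and run the larger experiment.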